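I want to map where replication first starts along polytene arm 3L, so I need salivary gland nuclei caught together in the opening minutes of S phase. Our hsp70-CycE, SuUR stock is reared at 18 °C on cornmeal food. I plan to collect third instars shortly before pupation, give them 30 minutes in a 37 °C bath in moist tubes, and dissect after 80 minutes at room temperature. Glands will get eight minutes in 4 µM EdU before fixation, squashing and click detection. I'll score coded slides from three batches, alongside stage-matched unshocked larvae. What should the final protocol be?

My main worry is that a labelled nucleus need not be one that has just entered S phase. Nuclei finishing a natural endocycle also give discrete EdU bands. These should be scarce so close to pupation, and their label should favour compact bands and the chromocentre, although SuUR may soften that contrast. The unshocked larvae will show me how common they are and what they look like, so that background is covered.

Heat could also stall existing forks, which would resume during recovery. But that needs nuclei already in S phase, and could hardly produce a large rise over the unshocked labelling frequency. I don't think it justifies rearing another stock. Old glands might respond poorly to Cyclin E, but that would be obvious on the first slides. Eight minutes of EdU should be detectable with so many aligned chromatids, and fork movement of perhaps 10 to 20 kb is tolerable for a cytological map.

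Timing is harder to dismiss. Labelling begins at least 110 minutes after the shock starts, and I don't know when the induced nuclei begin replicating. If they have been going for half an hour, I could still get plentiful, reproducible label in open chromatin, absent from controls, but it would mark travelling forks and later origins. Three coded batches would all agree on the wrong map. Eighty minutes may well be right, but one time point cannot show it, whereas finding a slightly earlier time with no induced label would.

That would locate the first starters, but I also need the rest to start with them. Could the treatment that triggers entry also spread it out? If cells recover from heat at different rates, no dissection time will catch them together. Whether that matters at my temperature had to be discovered by trying it and cannot be predicted. In this system, the customary 37 °C tends to leave nuclei at mixed stages even once all are labelled. A 35 °C pulse narrows entry to roughly twenty minutes, although it is not an established optimum.

My final protocol will use 35 °C for 30 minutes, with the same late larvae, eight-minute EdU pulse, unshocked controls and coded scoring. I'll split the first batch across recoveries of 60, 70, 80, 90 and 100 minutes, scoring patterns as well as the labelled fraction. The three mapping batches will use the earliest recovery at which nearly all nuclei show early labelling, which should fall around 70 to 90 minutes.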